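An internal standard is meant to cancel variation between chemical analyses: add a known compound and divide every signal by its signal. In carbon dioxide-based chromatography, however, an early-emerging standard can fluctuate independently, probably because the mass spectrometer's spray pulses. Division then adds error. Any reference passes its own peculiarities into the results that it is supposed to correct.

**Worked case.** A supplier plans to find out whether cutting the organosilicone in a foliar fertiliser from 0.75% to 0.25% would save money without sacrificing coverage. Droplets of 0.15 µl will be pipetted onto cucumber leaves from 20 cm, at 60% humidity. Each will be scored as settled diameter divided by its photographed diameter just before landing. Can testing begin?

The photographed droplet serves as an internal standard for the amount of liquid, and it too has a peculiarity. Pipetted surfactant solutions can enclose bubbles, on limited evidence more often when concentrated. Unlike a flickering signal, these push the score one way and may leave error bars tight. The cheaper recipe could appear equal or better while wetting less leaf.

Testing should begin once the scoring is changed. Keep volume and height matched, measure wetted area A from above at one time after spreading stops, and base the decision on A. Inspect the airborne images, and confirm the comparison among droplets without bubbles. Where the report calls for a spreading factor, divide √(4A/π) by the diameter of the liquid alone, (6V/π)^(1/3), which is 0.660 mm for both recipes.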